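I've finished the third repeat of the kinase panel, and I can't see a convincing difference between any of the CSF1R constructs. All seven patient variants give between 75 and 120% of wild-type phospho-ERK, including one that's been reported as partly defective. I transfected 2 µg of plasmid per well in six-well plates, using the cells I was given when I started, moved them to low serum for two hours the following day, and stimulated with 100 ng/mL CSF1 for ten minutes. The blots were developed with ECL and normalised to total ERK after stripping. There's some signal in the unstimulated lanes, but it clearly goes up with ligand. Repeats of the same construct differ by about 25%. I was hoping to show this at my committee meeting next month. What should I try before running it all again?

Your assay is probably saturated: abundant receptor, high CSF1 and ERK amplification can all hide partial defects. Pilot with wild type, the reported variant, a kinase-dead control and empty vector.

1. Check empty vector with CSF1 first. A response suggests endogenous receptor, so confirm the cells' identity and switch to HEK293T.
2. Try 50, 200 and 500 ng plasmid, topped up with empty vector, and starve for four to six hours.
3. Test 1, 5, 25 and 100 ng/mL CSF1 for five minutes, choosing a half-maximal dose.
4. Measure CSF1R phospho-Y723 against total receptor, using fluorescent detection or parallel gels to avoid stripping. Check linearity with diluted lysate.

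Rerun the panel once the controls separate. If they won't, try low-copy stable lines. Production lines such as HEK293T may mask folding defects, so before calling a variant normal, retest it in other cells, ideally myeloid cells lacking CSF1R. For your committee, the current results are inconclusive about partial defects.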